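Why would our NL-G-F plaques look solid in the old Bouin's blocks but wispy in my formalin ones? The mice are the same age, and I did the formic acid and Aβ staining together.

The fixative is the likeliest reason, since staining them together rules out most run-to-run differences. NL-G-F plaques tend to look diffuse after PFA and formic acid but solid after Bouin's, and buffered formalin probably behaves like PFA. Bouin's precipitates proteins as well as cross-linking them, which may hold the Aβ in place better.

I'd consider these causes, in order:

1. Formalin preserved the plaques too weakly. Formic acid dissolves amyloid as well as exposing it, so it may be stripping Aβ, though the mechanism is uncertain. You can shorten the treatment or drop to 70%, but that may not rescue these blocks. Citrate alone is a poor substitute, as it barely reveals Aβ42 and can still leave haze.

2. The sections or cohorts differ. Thicker sections and Bouin's shrinkage both make plaques look denser, and heterozygotes have much less advanced pathology than homozygotes of the same age. Check the genotypes and recut both sets at the same thickness, matching the region.

3. The formalin tissue is under-retrieved. Cross-linking masks Aβ, especially after days or weeks in fixative, leaving only part of each plaque stained. Try 20 minutes in pH 6 citrate at about 95°C before the formic acid.

To tell these apart, give adjacent sections from one block of each type 0, 1, 5 and 15 minutes of 88% formic acid, plus one with citrate followed by 5 minutes of acid. Use charged, well-baked slides and develop them identically. If the formalin plaques fill in with stronger retrieval, they were masked. If they look best after a short treatment and then thin out, you were extracting them. Check dense cores with thioflavin S on sections without acid.

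For future plaque morphology, perfuse with PBS and fix in Bouin's or Davidson's for 24 hours, keeping separate tissue for nucleic acid work. Confirm the effect by putting one hemisphere of your next few mice in formalin. Meanwhile, compare plaque shape and load only within one fixative, and report the wispiness as possibly artefactual.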